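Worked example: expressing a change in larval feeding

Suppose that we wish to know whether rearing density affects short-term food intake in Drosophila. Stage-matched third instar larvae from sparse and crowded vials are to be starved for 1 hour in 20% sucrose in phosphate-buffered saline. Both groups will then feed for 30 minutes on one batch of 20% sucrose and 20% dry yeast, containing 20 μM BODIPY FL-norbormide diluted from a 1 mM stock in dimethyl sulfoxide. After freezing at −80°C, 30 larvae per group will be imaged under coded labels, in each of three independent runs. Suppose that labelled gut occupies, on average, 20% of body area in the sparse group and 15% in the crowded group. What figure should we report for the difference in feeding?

The arithmetic gives (20 − 15)/20, or 25%, but I want to check that it reflects feeding. Gut-filling assays were built around ordinary, well-fed larvae eating dyed food. They rely on the marker travelling with the meal, little being excreted during the test, and the animals having comparable anatomy. Thirty minutes is short enough that most ingested food should still be inside, and a lipophilic probe entering the gut wall would still mark roughly where the meal had reached.

Could the probe alter appetite? Both groups receive the same 20 μM probe and 2% dimethyl sulfoxide, so a shared proportional effect cancels in the ratio. To create this gap, the additives would have to suppress feeding by about a quarter more in crowded larvae than in sparse ones. With hungry animals, no alternative food and a strong sugar and yeast stimulus, I think that unlikely.

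Body size deserves a thought too, because crowded larvae are often smaller. Stage matching deals with their delayed development, and dividing by body area largely deals with size, since gut and body scale broadly together. The gut would have to be about a quarter smaller relative to the body to explain the result, and I have no reason to expect that. Still, projected area is an index of filling, so I wouldn't convert it into a mass of food.

I would report that crowded larvae showed 25% lower feeding than sparse larvae, measured as labelled gut area relative to body area over 30 minutes. I would give the underlying values, 15% against 20%, a difference of 5 percentage points, with an interval calculated from the three runs.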